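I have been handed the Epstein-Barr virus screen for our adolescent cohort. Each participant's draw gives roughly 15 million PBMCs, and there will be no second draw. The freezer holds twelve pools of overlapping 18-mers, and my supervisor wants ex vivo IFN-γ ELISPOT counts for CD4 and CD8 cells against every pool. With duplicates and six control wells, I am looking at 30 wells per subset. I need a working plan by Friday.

At 500,000 starting cells per well, halving the sample for two depletions buys me only 15 wells each. I can reach 30 by pulling out the CD8 cells once and plating them, beads and all. They should spot about as well as CD4-depleted PBMCs, without added presenting cells. The mirror image won't do, since CD4 cells on beads may lose two thirds of their signal.

I'll rock the cells in 2.5 ml of PBS with 2% serum for 20 minutes at 4°C, using five to ten washed anti-CD8 Dynabeads per expected CD8 cell. Whatever escapes two magnet passes becomes my CD4 sample, and the captured cells get two washes. Each goes into 3 ml of medium, at 100 µl per well for 24 hours.

I also need two peptide dilutions. CD8 wells get 3.3 µg/ml per peptide, because dilute 18-mers can miss them. CD4 wells get 0.33, because the higher dose may cost a similar two thirds.

Neither CD4 penalty is firmly established. I'll pilot both doses with matched DMSO in known responders, including a CD4-depleted comparator.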